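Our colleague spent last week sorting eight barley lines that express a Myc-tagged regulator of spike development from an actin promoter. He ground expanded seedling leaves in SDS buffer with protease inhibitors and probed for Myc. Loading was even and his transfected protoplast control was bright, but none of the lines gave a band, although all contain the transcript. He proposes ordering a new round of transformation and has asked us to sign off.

Keep the lines and repeat the screen on developing spikes, or wherever wild-type expression data show the native gene peaking. A transcription factor can build up in its usual tissue while remaining invisible in leaves, apparently through proteasomal destruction. This is why wheat PLATZ1 is best sought in apices with their nodes or in newly elongating stems.

His precautions do not exclude that explanation. SDS and inhibitors protect only what was present at harvest. The protoplast control confirms detection, but its heavy plasmid dose may simply outrun degradation.

He should sow spare carriers, since dissection sacrifices shoots, and try spikes against leaves from a couple of lines, with wild-type lanes for both. The precedent is narrow, so this barley protein needs its own check. Once a tissue gives a specific band, he can compare all eight there at equal stages.

To explain the blanks, he should expose live leaf protoplasts from a stable line to 50 µM MG132 or DMSO for zero, two and four hours. An inhibitor-dependent band would point to turnover.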